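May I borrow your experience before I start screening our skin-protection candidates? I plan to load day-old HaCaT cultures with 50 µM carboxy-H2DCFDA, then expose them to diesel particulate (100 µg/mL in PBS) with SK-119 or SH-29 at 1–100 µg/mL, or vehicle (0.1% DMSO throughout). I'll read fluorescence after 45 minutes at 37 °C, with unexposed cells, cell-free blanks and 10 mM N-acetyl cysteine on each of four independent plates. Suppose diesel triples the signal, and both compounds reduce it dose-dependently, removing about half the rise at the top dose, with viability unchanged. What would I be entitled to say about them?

With unexposed cells set at 1, diesel raises the signal to 3 and the top dose brings it to about 2. The solvent could in principle contribute, since 0.1% DMSO is about 14 mM and scavenges hydroxyl radicals. However, it is present at the same level throughout and is well tolerated by HaCaT cells. It might slightly alter the size of the diesel response, but it cannot produce a trend with compound dose. Unchanged viability likewise argues against cell loss.

Optical interference would have to remove about a third of the total fluorescence to explain the result. Shading by particles is shared between diesel wells, so the compounds themselves would need to absorb or quench substantially at fluorescein wavelengths. Nothing given suggests that, and adding them to already oxidised dye would readily check it.

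The remaining limit concerns mechanism. Simultaneous exposure for 45 minutes favours direct scavenging or another rapid effect on oxidant production, and leaves little time to induce protective enzymes. Scavenging still counts as antioxidant activity for the purposes of this screen.

The supportable statement is that SK-119 and SH-29 dose-dependently reduced the acute diesel-induced reactive oxygen species signal in HaCaT cells, measured as carboxy-H2DCFDA oxidation, removing about half the increase at 100 µg/mL without detectable loss of viability under these conditions. That justifies taking both forward. It does not yet identify a particular oxidant or pathway, or demonstrate protection of intact skin.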